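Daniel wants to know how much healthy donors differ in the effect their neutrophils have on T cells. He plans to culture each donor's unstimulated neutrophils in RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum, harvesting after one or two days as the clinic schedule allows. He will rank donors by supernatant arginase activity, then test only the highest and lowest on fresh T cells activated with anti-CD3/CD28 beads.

That flexible harvest could pass for donor variation. In this medium, 24-hour supernatant boosts proliferation despite substantial arginase activity, whereas 48-hour supernatant suppresses it through arginine depletion. An enzyme ranking cannot even establish the direction.

Daniel should condition every donor's cells at 2.5 million/ml for exactly 24 and 48 hours, with and without 1 mM nor-NOHA from the start to block arginase and expose hidden stimulation. He should test all supernatants on the same T cells, alongside unconditioned medium and an inhibitor-only control, and rank donors by measured proliferation separately at each time.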